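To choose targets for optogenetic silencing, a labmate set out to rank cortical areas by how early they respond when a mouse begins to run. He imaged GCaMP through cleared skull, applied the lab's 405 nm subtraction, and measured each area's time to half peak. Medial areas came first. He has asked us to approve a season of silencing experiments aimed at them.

The ranking cannot yet justify those targets. Through cleared skull, changing absorption by blood can make even GFP brighten rapidly and then fade at running onset, and 405 nm subtraction may leave this intact. His earliest areas could simply have the strongest artifact.

He should image GFP-only mice matched in expression, preparation, optics, and running speed, process them identically, and rank only areas whose early response clearly exceeds that control. Glass windows should largely remove the fast artifact, though the slow decline persists. Electrophysiology should then confirm the order.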